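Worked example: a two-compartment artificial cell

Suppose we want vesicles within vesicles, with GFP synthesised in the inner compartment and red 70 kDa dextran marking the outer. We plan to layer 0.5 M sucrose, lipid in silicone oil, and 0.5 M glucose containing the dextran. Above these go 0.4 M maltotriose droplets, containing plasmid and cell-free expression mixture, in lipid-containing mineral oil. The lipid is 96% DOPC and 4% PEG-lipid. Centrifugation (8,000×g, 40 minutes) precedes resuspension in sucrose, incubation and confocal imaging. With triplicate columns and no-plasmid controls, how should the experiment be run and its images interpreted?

The expected product is a green vesicle inside a red one. Each droplet acquires a lipid monolayer in mineral oil and completes its bilayer on entering the glucose. It then carries a shell of glucose and dextran through the silicone oil, gaining a second bilayer as it enters the sucrose.

What could undo this is the density order, since an unstable column would rearrange during the spin. Rough values are 0.85 g/ml for mineral oil, 1.03 for the glucose, 1.06 for the sucrose and at least 1.07 for the droplets. The aqueous phases are correctly ordered, but the silicone oil must lie between glucose and sucrose. Ordinary dimethyl silicone oil, at about 0.97, would rise above the glucose and remove the second crossing. A phenyl-containing grade at about 1.05, such as AR 200, fits. Choose that and confirm that a blank column stays layered.

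Prepare the droplets cold to delay expression. Because the expression mixture adds solutes, measure the complete inner solution's osmolality and match the glucose and sucrose to it, keeping their densities on either side of the oil's. Spin the triplicate and no-plasmid columns together, remove the upper layers, and gently resuspend the vesicles from the bottom phase. Incubate for a few hours at about 30–37°C, then collect confocal stacks with identical settings and sequential channels.

Score a success when a green lumen that excludes dextran lies wholly within a red compartment. Green-only vesicles lack a dextran-filled outer compartment, red-only vesicles lack an expressing core, and overlapping colours suggest inner membrane rupture. Report the successful fraction for each column.

With the appropriate oil, the expected reading holds. Green cores within red shells, compared with dark cores in the no-plasmid controls, demonstrate GFP synthesis in the inner compartment of nested vesicles.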